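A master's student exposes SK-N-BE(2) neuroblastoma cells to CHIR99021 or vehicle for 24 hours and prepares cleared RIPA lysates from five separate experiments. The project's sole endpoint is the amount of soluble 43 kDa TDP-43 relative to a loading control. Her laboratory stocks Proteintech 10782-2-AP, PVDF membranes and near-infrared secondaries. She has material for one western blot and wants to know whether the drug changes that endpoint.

Question 1. When does the choice of TDP-43 antibody threaten an experiment like this, and does it here?

Answer. The danger arises when the scarce endogenous 35 kDa fragment is being measured. Despite an overlapping immunogen, 10782-2-AP can overlook that fragment and so mask a decline of more than half after GSK3 inhibition. Abcam ab57105 is then the better starting point, although support is slim and varies between laboratories, so anyone studying the fragment should compare the two on their own lysate. This student's only endpoint is the 43 kDa protein, which both antibodies detect. She should go ahead with the one in stock.

Question 2. How should she produce and quantify the blot?

Answer. She should load equal protein on a 4–12% gel, keeping each treated sample beside its vehicle partner, and wet-transfer to PVDF. A reasonable starting incubation is 1:1,000 overnight at 4°C. Her primary was raised in rabbit, so she needs a near-infrared anti-rabbit secondary, and she can detect the loading control in the other channel. She should scan so that both bands are unsaturated, with no need for an overexposed view. Working from the raw data, she subtracts local background, divides the TDP-43 signal by the loading control, and divides each treated ratio by its vehicle ratio. The five experiments are her biological replicates, and she reports the average change with its uncertainty.

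Question 3. Suppose the 43 kDa signal is similar in both groups and nothing appears at 35 kDa. What may she conclude?

Answer. She may take the ordinary reading, which is that the drug caused no detectable change in soluble full-length TDP-43 under these conditions. The empty region lower down does not undermine that measurement and gives her no reason to repeat it with another antibody. Her report should make no claim about cleavage or about insoluble protein, since she measured neither.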